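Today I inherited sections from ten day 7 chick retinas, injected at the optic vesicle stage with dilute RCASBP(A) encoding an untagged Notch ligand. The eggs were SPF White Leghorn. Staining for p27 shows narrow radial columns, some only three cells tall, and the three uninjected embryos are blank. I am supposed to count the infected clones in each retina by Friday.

I cannot count these columns as clones yet. SPF embryos often make Gag from endogenous proviruses, in patches with just this shape. Flockmates differ, so three blank embryos cannot vouch for the other ten. The endogenous loci are subgroup E and my vector is A, which means the envelope will separate them. I will stain adjacent sections with subgroup A-specific antiserum, first checking it on known infected and uninjected tissue, or use a probe for the subgroup-specific regions of gp85. Only columns positive for the A envelope will enter my count.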